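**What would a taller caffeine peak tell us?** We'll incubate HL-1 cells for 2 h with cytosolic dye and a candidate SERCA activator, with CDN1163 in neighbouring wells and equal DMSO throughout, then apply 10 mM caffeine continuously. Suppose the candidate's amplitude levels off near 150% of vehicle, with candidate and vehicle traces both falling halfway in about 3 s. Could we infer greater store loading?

**Best answer:** Solvent wouldn't explain the difference, since your DMSO is matched.

A signal can grow because more enters or because less leaves, so a drug that hampers removal can look better than it is. That is the difficulty with CDN1163, which raises the peak but can also draw half-decay out to around 50 s, possibly by slowing Na⁺/Ca²⁺ exchange. It makes a poor 100% standard.

For that to mislead you, clearance must be altered in either the test wells or the wells you divide by. Your denominator is vehicle, and in your scenario the candidate clears just as quickly. The CDN1163 wells never enter the calculation.

So yes, take the ordinary reading. A higher peak with vehicle-like decay supports greater store loading, and you could report it that way.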